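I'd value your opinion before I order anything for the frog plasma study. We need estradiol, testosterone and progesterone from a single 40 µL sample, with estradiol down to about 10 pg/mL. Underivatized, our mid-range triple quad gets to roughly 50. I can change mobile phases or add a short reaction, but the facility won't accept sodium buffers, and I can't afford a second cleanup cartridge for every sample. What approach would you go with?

I'd use one solvent extraction and sodium-free dansylation, which usually gives the fivefold gain you need. Testosterone and progesterone remain underivatized and run in the same injection.

- Add labelled standards, dilute to 200 µL with water, extract twice with 1 mL MTBE and dry.
- Start with 20 µL each of dansyl chloride and quinuclidine free base, both 1 mg/mL in acetonitrile, for 15 minutes at 60 °C. DMAP, the usual catalyst, can give less product, and you have little signal to spare.
- Add 40 µL water and inject as much as peak shape allows onto C18 with formic acid, diverting the early reagents. Monitor 506/171 for estradiol, 289/97 for testosterone and 315/97 for progesterone.

You have only 0.4 pg of estradiol, so pilot with spiked stripped plasma. Check the yield once against carbonate buffer, desalting both sets alike and comparing absolute areas. If background limits you, try underivatized estradiol with 0.2 mM ammonium fluoride and polarity switching, which is simpler but may fall just short.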